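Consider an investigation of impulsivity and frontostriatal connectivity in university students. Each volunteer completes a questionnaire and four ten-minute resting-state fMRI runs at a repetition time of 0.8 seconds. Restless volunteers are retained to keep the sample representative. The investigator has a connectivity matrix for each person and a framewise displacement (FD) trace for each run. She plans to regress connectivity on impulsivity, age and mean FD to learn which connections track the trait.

Adjust for several principal components of the FD trace's features. Constant jitter and isolated jerks can share a mean while affecting connectivity differently, and overall magnitude captures only about half the variation across motion features.

For each run, calculate:

- The mean, median, standard deviation, skewness and log maximum.
- The shape and log scale of a fitted gamma distribution.
- The variance fraction at 0.01–0.08 Hz, and the log ratio of variance above 0.08 Hz to that at 0.005–0.01 Hz. Here these bands approximate maximal overlap wavelet levels 4–6, 1–3 and 7, respectively.
- The three Hurst estimates of persistence from MATLAB's wfbmesti.

Average over runs, standardize across volunteers, and extract about five components as covariates. Regress them out of connectivity, then test whether the features predict the residuals, using partial least squares with permutations. Add components until prediction fails.

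Test impulsivity against both components and features, confirm the loadings in split halves, and report the mean-only and fuller models together. Adjustment may remove real trait variance, and surviving effects could still reflect breathing or global signal differences.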